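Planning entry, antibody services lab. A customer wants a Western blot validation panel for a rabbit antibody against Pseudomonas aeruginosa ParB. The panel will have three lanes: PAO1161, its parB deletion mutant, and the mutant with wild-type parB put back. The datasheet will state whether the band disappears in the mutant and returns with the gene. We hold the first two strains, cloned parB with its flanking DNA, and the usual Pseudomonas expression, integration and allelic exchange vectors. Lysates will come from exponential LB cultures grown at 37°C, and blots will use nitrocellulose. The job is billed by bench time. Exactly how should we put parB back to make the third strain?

The third lane has a narrow job, which is to show that supplying parB restores the band. The datasheet makes no claim about native abundance or rescued chromosome segregation, so the quickest construct that makes detectable, full-length ParB will serve unless something makes it misleading.

Dosage is the strongest candidate. ParB spreads along DNA from parS sites, and a large excess can disturb gene expression and inhibit growth. That argues against a strong constitutive promoter or full induction, but an arabinose-controlled copy with light induction should give ample protein from a healthy culture. A band somewhat stronger than wild type still supports the statement.

The gene normally sits downstream of parA in an operon, so its immediate flanking DNA cannot be trusted to supply a promoter. The vector provides one. Any polar effect of the deletion, or an altered ParA to ParB ratio, would matter for phenotypic rescue but should not prevent the band from appearing. Plasmid loss is minor in a short culture under selection, and uneven induction between cells averages out in a lysate. A tag would shift the band, so the protein should be untagged.

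Allelic exchange would restore native regulation, but requires two recombination steps and screening. Single-copy integration would add stability that one harvest does not need. Neither would change the sentence the customer is paying for.

Clone untagged parB with a ribosome-binding site into your replicating araC-PBAD Pseudomonas vector, sequence the insert, and electroporate it into the deletion mutant. Grow under selection in LB at 37°C, induce lightly with 0.02% arabinose for the final hour, and harvest at the same optical density as the other strains. I am confident this will support the datasheet statement.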